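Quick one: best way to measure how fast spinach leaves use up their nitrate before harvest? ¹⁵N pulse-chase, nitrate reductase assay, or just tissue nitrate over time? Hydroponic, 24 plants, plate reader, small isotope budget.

Go with tissue nitrate over time, since it directly measures the decline that matters at harvest. Nitrate reductase assays give capacity rather than the actual rate, and ¹⁵N is only worth paying for if you need turnover while the plants are still being fed.

Rinse the roots and switch to nitrate-free solution, replacing the nitrate salts with sulfate or chloride. Harvest four plants each on days 0, 1, 3 and 5, and keep eight on full feed as controls for days 3 and 5. Always cut at the same hour, because leaf nitrate falls during the light period.

Weigh and homogenise each whole shoot, as petioles hold much more nitrate than blades. Extract 1 g in 10 mL of water at about 80 °C for 20 minutes, spin, and use the salicylic acid (Cataldo) assay at 410 nm. Include a blank without salicylic acid for each extract to correct for colour.

Plot both nitrate per gram and nitrate per shoot against time. The first tells you when to harvest, while the second separates real depletion from dilution by growth.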